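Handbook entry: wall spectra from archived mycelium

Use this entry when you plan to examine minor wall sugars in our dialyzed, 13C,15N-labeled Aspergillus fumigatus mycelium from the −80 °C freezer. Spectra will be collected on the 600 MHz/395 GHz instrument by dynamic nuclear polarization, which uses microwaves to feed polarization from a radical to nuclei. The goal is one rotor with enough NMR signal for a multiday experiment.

Grind the mycelium in the radical solution. This material is enhanced roughly thirtyfold after grinding and not at all after simple mixing, even if the mixing is prolonged. The amounts below work, though they are not necessarily optimal.

1. Prepare fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume). This biradical supplies the polarization, and the solvent freezes as a glass.

2. Add 50 µL to 5 mg of mycelium, so that the radical is present throughout grinding.

3. Grind thoroughly for 10–15 minutes, using the lab's usual containment for this fungus. The whole gain depends on this step, probably because it brings radical into the wall.

4. Pack 3 mg of the well-hydrated material into a 3.2 mm sapphire rotor. Sapphire transmits microwaves well.

5. Cool to about 105 K and spin at 8 kHz at the magic angle. Cold favors polarization transfer, and spinning narrows the peaks.

6. Record one-dimensional carbon cross-polarization spectra with microwaves on and off under otherwise identical conditions. Divide the on intensity by the off intensity at 99–105 ppm, because these wall sugar peaks are free of glycerol. A ratio near thirty and a polarization buildup time of a few seconds are guides rather than requirements.

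7. If the gain is poor, test the stock and microwaves on a standard and correct any fault. This separates reagent and instrument problems from sample problems.

8. If the standard works, use electron paramagnetic resonance to see whether the radical survives in your sample. If so, further grinding is the first thing to try. If not, try washing a new portion and grinding it cold.

9. When native structure matters, compare conventional spectra before and after grinding, since changed peak positions or widths can reveal damage.

10. Start the long experiment once the peaks you need are sufficiently enhanced.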